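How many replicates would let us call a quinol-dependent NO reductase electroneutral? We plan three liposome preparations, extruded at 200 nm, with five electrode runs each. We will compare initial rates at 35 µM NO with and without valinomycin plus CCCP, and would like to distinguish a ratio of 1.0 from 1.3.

**Best answer.** Every replicate will attribute the whole treatment effect to one target. If the treatment acts elsewhere too, repetition just measures the mixture more precisely. In autophagy assays, prolonged blocker treatment changes reporter counts even in cells incapable of that recycling process, probably through unrelated disturbances.

Your treatment removes the gradient, but valinomycin can also inhibit the reductase. A true 1.3–1.5 could read 1.0 in all fifteen runs, falsely suggesting electroneutrality.

First compare each ionophore and the pair with solvent, using detergent-solubilised enzyme, which has no gradient. Then pilot fresh liposomes with just a non-inhibitory protonophore, starting at 10 µM CCCP. Read separate traces at matching NO, around 5–10 µM, since 35 µM can preferentially inhibit uncoupled turnover. Calculate your replicate number from that pilot's variation between preparations.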